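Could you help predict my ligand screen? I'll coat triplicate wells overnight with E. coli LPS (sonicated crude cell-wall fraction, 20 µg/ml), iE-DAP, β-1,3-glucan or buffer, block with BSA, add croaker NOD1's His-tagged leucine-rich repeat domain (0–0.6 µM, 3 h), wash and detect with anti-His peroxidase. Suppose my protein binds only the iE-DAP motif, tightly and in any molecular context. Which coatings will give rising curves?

Expect rising curves for both iE-DAP and your LPS coating, with glucan and buffer staying near background.

A crude E. coli cell-wall fraction contains peptidoglycan, whose stem peptides carry the iE-DAP motif. Sonication fragments that material without removing it, so it will coat the wells alongside the LPS. It is a substantial wall component, and a protein that binds the motif tightly in any context will find it. Your LPS wells will therefore look positive even though the protein never binds LPS itself.

To test LPS, use an ultrapure, peptidoglycan-free preparation alongside the crude one. Under your assumption, the ultrapure curve will stay flat.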